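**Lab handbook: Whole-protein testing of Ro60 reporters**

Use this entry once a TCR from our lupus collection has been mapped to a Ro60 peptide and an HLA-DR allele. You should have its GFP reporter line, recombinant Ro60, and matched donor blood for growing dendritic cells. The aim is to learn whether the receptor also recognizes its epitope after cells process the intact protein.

1. Prepare loaded and unloaded dendritic cells. Both make Ro60, so a genuine responder may fire on both and fail a fold-change cutoff.
2. Give both conditions anti-HLA-DR or isotype at 10 µg/mL. Unloaded signal with isotype minus unloaded signal with blockade measures the HLA-dependent baseline.
3. Repeat with the donor's monocytes, because quieter presenters may reveal a rise with added protein.
4. Keep receptors with high, blockable baselines, and score loaded minus unloaded on monocytes.
5. Confirm an endogenous source with Ro60 knockdown and further matched donors, because blockade does not identify the peptide.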